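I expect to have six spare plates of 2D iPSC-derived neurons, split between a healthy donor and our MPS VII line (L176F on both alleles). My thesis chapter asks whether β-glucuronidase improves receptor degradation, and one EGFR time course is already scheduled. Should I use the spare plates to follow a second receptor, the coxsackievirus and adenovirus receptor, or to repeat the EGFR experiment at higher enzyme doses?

A quick EGFR-only result would suggest that nothing is wrong and the enzyme does nothing. These neurons already lose EGFR normally, so higher doses have no deficit to correct. The coxsackievirus and adenovirus receptor (CAR) persists after stimulation, and enzyme restores its loss to roughly the healthy level of more than half.

Blot CAR beside EGFR in healthy, untreated and treated neurons, with and without its ligand, canine adenovirus type 2 fiber knob. Check that healthy cells respond, and limit your claims to these two receptors. Spend the plates on CAR.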